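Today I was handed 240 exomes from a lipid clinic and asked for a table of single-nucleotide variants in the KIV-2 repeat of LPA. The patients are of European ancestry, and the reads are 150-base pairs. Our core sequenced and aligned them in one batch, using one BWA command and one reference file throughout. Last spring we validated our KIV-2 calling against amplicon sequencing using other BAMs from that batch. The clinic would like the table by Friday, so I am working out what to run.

I will extract reads straight from these BAMs, using strict repeat boundaries and keeping multimappers. Wider boundaries would bring in neighboring kringles and fill the table with false variants.

Do I need to remap first? I would if the alignments came from a pipeline other than the validated one, even a supposedly equivalent one. The genome alignment decides which reads land in the repeat, and realigning them later cannot undo that decision. But our validation used this very batch, with the same command and reference. Remapping would only repeat work already done.

So the usual routine applies. I will count LPA reads carrying the motif for the T allele at position 86 of KIV-3 exon 1, which predicts KIV-2B carriage in Europeans. Samples above the mean plus two standard deviations of our known noncarriers get the whole repeat. For the rest, I will omit the KIV-2B unit's first-exon region. Then I will realign to one unit, call down to about 1%, and report fractions without assigning variants to copies.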